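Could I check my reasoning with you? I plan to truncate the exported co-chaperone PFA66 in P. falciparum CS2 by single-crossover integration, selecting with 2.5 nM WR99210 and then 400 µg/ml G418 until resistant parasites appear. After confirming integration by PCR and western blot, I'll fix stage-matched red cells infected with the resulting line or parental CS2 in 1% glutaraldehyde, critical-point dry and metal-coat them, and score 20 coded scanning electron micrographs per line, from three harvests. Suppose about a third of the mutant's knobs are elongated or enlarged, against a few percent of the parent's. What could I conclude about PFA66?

The mutant differs from CS2 in more than PFA66, since it has also undergone transfection, two drug selections and weeks of extra culture. That bottleneck could enrich an unrelated genetic change, which integration PCR and western blotting would miss. To explain this result, however, the change would have to spread through much of the population and specifically deform knobs. The familiar culture artefact, subtelomeric deletion of KAHRP, abolishes knobs, while switching of PfEMP1 variants is more associated with modest differences in their density and size. Neither readily makes a third of knobs elongated or enlarged, and neither drug targets knob assembly. By contrast, disabling an exported co-chaperone is a direct route to misassembled host-cell structures. A second-site cause is therefore possible but unlikely.

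The other question is whether preparation errors cancel. Critical-point drying shrinks cells and metal coating thickens small protrusions, so absolute dimensions will be biased. Both lines receive the same treatment, though, and a coat a few nanometres thick could hardly produce a roughly tenfold difference in the frequency of misshapen structures around 100 nm across. Crowded knobs might occasionally appear fused, but that should be recognisable in the images. Stage matching removes the main natural source of variation, and the parent's few percent already includes the preparation background.

The reasonable conclusion is that truncating PFA66 disrupts knob morphology, and thus that full-length PFA66 is needed for normal knob shape in CS2, although knobs can still form. The experiment does not establish that PFA66 acts directly on knob components, that cytoadherence is impaired, or that the truncation behaves as a complete null. Restoring normal knobs with a full-length copy would be the most useful confirmation, addressing both a background mutation and interference by the remaining fragment.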